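Measurements that respond to several materials exaggerate whichever one gets the credit. Silicone sheets placed in tissue collect pollutants, but also absorb fat carrying more of them. The apparent concentration in the silicone rises, and because fat uptake varies among organs, a single correction distorts comparisons.

Similarly, protein pelleted from culture fluid is taken as a measure of non-infectious virus-like particles. Yet an assembly-defective mutant can yield plenty, probably on shed membrane fragments, making an essential domain look dispensable. In both cases the excess depends on the sample, so a blank misses it.

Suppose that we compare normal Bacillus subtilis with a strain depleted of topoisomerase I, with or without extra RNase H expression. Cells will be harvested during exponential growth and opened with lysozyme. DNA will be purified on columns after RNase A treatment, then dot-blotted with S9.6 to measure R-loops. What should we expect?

The antibody is also a detector with more than one target, so its reading may exceed the hybrid content. The counterpart of fat or fragments is double-stranded RNA, which RNase A removes poorly. In topoisomerase-deficient E. coli, this RNA gives a strong signal that subsides with RNase HI overproduction. Whether Bacillus does likewise needs checking. A darker spot on depletion and a paler one on rescue are plausible, but would not establish any change in hybrids.

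Weighing or imaging will not separate these contributors, but digestion can. Give paired 300 ng aliquots from every culture about 2 units of RNase III, with RNase H in one, for three hours at 37°C. A third, mock-digested aliquot should reveal how much RNA contributed. Clean up, spot equally, and count as hybrid only the RNase III-resistant signal that RNase H eliminates.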